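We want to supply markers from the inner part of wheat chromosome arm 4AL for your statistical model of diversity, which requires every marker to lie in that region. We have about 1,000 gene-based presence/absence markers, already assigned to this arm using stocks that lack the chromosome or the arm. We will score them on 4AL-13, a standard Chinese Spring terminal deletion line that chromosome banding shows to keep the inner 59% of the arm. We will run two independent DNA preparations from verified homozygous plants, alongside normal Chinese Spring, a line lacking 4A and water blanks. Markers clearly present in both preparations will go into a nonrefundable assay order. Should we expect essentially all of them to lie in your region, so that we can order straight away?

A marker could appear present because it detects a related copy on another wheat chromosome. These markers have already been assigned by their absence from stocks lacking 4A or its long arm, however, and the line lacking 4A will expose any remaining cross-reaction. Contamination or a surviving normal chromosome is similarly unlikely, given two independent preparations, water blanks and verified homozygous plants. A clear positive should therefore mean that the sequence really is in 4AL-13.

The ancient inversions and translocations of 4A make its gene order differ from those of 4B and 4D. They are shared by normal Chinese Spring and the deletion line, so they do not disturb a region defined on that chromosome.

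The remaining step is from presence in the line to position in the inner 59%, which holds only if everything beyond one breakpoint was lost. The standard Chinese Spring deletions were induced by gametocidal chromosomes from Aegilops, which can cause multiple breaks and rejoining. Banding shows arm length and major landmarks, but cannot reliably distinguish a simple terminal loss from an internal loss with a small distal piece retained. On an arm of several hundred megabases, ten or twenty could escape notice. Wheat genes are concentrated towards chromosome ends, so such a piece could carry dozens of the 1,000 markers. They would form a larger share of the positives, because the inner arm is comparatively poor in genes. Each would be present in both preparations and absent from the line lacking 4A, passing every planned control.

Most positives will very probably lie in the region, but this one line cannot establish that essentially all do, and the order should wait. Hidden distal material is a real risk rather than a certainty, and the model tolerates no misplaced markers. First align the positive markers to the Chinese Spring reference genome, then order only those in the continuous retained block running outward from the centromere, excluding any that reappear beyond a stretch of absent markers.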